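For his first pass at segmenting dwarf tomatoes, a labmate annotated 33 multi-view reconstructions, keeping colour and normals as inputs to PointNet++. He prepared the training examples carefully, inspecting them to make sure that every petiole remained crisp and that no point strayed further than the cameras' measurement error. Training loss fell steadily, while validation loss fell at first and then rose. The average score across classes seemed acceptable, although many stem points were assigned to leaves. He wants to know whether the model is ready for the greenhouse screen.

It is not ready, because the rising validation loss indicates overfitting. Insisting on crisp petioles excluded a promising remedy, which is coordinate jitter heavy enough to destroy visible organ shape. Camera-sized noise probably lets the network recall each plant's layout, whereas heavy noise encourages it to read colour and normals. The improvement can be on the order of fifteen F1 points for stems, while the class average may move only a third as far.

He should bring all plants to unit height and fix the normals beforehand. Every training load should then receive new Gaussian offsets, independent for each coordinate and never clipped. All other inputs, the labels and the evaluation clouds must remain intact.

I recommend repeated seeds at standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, extending the series if validation stem F1 has yet to level out. He should select from the plateau regardless of appearance. This approach has not been widely tested, so he should see the late rise in loss disappear and verify performance on freshly labelled plants before screening.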